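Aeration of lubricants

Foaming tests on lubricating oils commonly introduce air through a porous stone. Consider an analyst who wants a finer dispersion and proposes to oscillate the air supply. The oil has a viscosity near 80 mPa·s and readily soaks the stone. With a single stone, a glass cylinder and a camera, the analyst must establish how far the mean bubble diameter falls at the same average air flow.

The order of measurement matters most. Beginning with a clean, dry stone, obtain every stabilized steady reading before applying any oscillation. Then oscillate and calculate 1 − O/S, where S and O are the initial steady and oscillatory number-mean diameters. Randomizing the modes, or running in the stone with pulses, underestimates this reduction. Oil apparently drawn into the pores can leave steady bubbles some 25–45% smaller for half an hour, or even until drying. Because the effect is sparsely documented, measure it with a final steady series, reported separately from the baseline.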